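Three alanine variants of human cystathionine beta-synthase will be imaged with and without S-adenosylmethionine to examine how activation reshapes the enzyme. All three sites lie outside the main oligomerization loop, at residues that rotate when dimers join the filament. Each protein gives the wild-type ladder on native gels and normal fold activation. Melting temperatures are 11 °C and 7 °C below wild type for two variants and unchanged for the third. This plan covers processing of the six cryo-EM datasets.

All three sites are classed as interface positions because they reorient during assembly. Every dataset will therefore enter a single-particle workflow, with the two less stable variants considered likeliest to be unassembled. Ladders and fold activation will play no part in this choice. Both can look normal in protein that freezes almost wholly as dimers, leaving a filament tracer little to find.

1. Confirm that each protein remains soluble with activator before freezing.
2. Prepare a wild-type grid for each condition, matching buffer and concentration.
3. Run one blob picker sized for a dimer and another for two joined dimers. Set each box to 1.5–2 times that particle's length, and apply no helical symmetry.
4. Review raw images and reference-free averages for each dataset independently, since activator may restore some filaments. Add tracing wherever they occur.
5. Where only wild type polymerizes, freeze a concentration series to help distinguish weak association from damage on the grid.

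Few interface variants have been imaged, and a lower melting point can simply reflect a less stable domain. Screening will overrule our ranking wherever they disagree.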